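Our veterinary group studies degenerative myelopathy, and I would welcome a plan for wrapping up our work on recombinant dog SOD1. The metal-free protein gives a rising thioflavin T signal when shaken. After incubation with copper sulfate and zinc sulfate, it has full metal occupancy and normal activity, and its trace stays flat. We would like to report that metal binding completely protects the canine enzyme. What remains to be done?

Check whether loading changed the protein itself. Copper can permanently oxidize free cysteines without lowering occupancy or activity, which may exaggerate protection. Label as-purified, metal-free and reloaded protein with maleimide-PEG in SDS, and compare gel shifts. Fewer shifts mean lost thiols. Then test reloaded protein under conditions where the as-purified enzyme aggregates, and strip it again to see whether aggregation returns. Claim metal protection if thiols are preserved and inhibition reverses. Otherwise, compare as-purified with metal-free protein, giving measured occupancies. Meanwhile, report only that fluorescence did not rise during the run.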